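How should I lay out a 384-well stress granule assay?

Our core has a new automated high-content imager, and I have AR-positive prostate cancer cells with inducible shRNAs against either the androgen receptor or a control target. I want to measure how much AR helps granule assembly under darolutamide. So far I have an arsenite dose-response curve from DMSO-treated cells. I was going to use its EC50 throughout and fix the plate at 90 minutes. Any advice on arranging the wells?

That plate could report no role for AR even if it has one. Darolutamide lowers the stress needed for assembly, so an EC50 measured in DMSO overshoots. By 90 minutes, knockdown cells have probably caught up anyway.

Spend your first plate on induced control-shRNA cells. Assign rows to 24 hours of darolutamide or DMSO, and columns to 60 minutes of 0, 10, 20, 50 or 100 µM arsenite. You want the lowest dose where darolutamide rows show obvious granules and DMSO rows look unstressed. Drug-only wells must also stay quiet. Around 20 µM is a reasonable guess, whereas past 100 µM you should expect to lose the AR effect.

Then put both shRNAs on three plates at your chosen dose, retaining the single-treatment controls. Fix one each at 30, 60 and 75 minutes. Your key contrast is knockdown versus control in doubly treated wells, and an early gap that later shuts means assembly is delayed.

The timings come from limited siRNA work, so check them in your controls and add a second hairpin.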